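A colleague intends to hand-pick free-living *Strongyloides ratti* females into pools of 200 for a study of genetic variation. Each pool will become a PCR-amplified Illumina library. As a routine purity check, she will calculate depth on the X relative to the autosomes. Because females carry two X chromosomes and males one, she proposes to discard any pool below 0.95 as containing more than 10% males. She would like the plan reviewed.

Read depth reflects both the number of chromosome copies in a tube and how well their fragments amplify and map. For *S. ratti*, copy number alone doesn't predict it: infective larvae, all XX, average near 0.7 in amplified libraries. The X's slightly lower GC content is the likely reason. If her adults behave similarly, she will discard perfectly pure pools.

That average comes from a lone dataset, laboratories disagree, and it may not carry over to pooled adults. She should therefore sequence reference females of the same stage, each confirmed under the microscope, using her exact protocol. She should measure their ratio, b, and compare X with autosomal depth at equal GC content. A gap that survives GC matching calls for a review of the mapping.

If b is low, she can try estimating contamination as 2(1 − R/b), where R is the pool's ratio. This has yet to be validated and assumes a shared bias and equal DNA per worm.

I recommend keeping 0.95 if the references read near 1, and otherwise using 0.95b as a provisional cutoff.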